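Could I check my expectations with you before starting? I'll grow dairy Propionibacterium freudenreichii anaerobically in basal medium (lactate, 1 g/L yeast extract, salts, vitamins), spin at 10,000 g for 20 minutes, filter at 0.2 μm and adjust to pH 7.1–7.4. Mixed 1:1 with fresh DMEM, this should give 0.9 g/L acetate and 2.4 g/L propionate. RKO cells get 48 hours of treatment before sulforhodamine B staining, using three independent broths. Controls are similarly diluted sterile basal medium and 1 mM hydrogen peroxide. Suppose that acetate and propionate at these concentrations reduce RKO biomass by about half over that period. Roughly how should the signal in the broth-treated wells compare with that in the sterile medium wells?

Let's start with what sulforhodamine B sees. It binds basic residues in protein fixed to the well, so we are measuring attached biomass. Changes in mitochondrial activity or reducing compounds in the broth won't generate a signal directly. Could broth protein be fixed alongside the cells and hide a loss? It would have to rival the cell layer, but we have filtered out the bacteria, and 1 g/L yeast extract supplies mostly small, soluble material. Any precipitated serum protein should be similar in both arms and is removed by subtracting cell-free blanks.

Next, let's ask what we would see if the acids did nothing. Both arms have half-strength DMEM, so that dilution cancels, and neutralising the broth removes acidity as an explanation. We have roughly 15 mM acetate and 32 mM propionate, which is an appreciable salt load. However, three lactates yield about two propionates and one acetate, so the sterile control carries a similar molar load as lactate. That lactate would have to inhibit growth strongly to erase the contrast, and at neutral pH it is much less active than propionate. With inactive acids, we would expect similar signals.

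Finally, the bacteria could consume nutrients or release other inhibitors. Fresh DMEM supplies most of the cells' nutrition in both arms, and nothing here suggests another product potent enough to rival this much propionate.

So we should expect the broth-treated wells to give roughly 50% of the blank-subtracted signal in the sterile medium wells, provided the controls remain within the assay's linear range. That would show reduced biomass, which could reflect slower growth, cell death or both.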